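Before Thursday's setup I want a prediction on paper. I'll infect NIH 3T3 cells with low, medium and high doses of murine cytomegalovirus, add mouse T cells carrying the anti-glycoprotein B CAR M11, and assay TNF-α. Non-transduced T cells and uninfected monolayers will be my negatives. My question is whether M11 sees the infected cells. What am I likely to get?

I expect more TNF-α at higher doses and quiet negatives. Yet that won't answer my question, because glycoprotein B on virions activates mouse M11 cells in vitro with no targets at all, also in step with dose. I'll add 24-hour wells containing just T cells and graded purified virions or medium, expecting M11 to respond to virus while irrelevant-CAR and non-transduced cells stay silent. The coculture goes down as a response to infected cells, free virus or both. To support cell recognition, I'll pair surface glycoprotein B staining with specific lysis of infected 3T3 cells.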